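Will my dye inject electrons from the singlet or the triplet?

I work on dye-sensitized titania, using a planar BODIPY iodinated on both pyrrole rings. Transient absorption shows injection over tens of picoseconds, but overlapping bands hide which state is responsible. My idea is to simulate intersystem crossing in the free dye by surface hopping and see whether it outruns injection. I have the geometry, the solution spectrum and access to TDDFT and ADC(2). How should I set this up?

Most people would pick the functional that best fits the visible band, often B3LYP, and propagate S1 with its neighbouring triplets. That could misjudge your race. Those states are typically ππ* and only weakly coupled, while the large spin–orbit terms involve iodine lone-pair nπ* states far above them. Leaving these out loses mixing. Including them with B3LYP exaggerates it, since their charge-transfer character pulls them down by upwards of 1 eV and mixing varies as (coupling/gap)².

Instead, extend an ADC(2) calculation from about ten singlets and ten triplets until it captures the nπ* states of both iodines and the lowest C–I σ* excitations. With an unchanged triple-zeta basis and pseudopotential, test functionals including M06-2X and Tamm–Dancoff BHLYP. Compare like orbitals with like, and reject any functional that sinks those states, however good its S1. Include the strongly coupled high states in the hopping, after checking relaxed and out-of-plane geometries.

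The accuracy of the resulting crossing times is not well established. Compare yours with the free dye's fluorescence decay, and leave the assignment open if crossing and injection have similar timescales.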